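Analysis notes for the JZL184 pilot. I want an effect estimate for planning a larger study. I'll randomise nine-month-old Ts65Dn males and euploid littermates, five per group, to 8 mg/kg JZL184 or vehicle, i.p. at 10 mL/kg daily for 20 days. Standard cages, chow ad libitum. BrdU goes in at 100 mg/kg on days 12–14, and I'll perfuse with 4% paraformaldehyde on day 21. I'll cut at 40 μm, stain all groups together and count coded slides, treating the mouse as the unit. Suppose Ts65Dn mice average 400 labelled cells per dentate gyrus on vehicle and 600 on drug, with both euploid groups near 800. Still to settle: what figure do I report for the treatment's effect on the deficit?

Your comparison assumes that labelling and counting errors are shared across groups. Staining together and coding slides cover much of that, but JZL184 could also alter appetite and body mass. BrdU is dosed per kilogram, so using current weights should keep exposure similar. To produce a 50% rise in labelled cells, a nutritional effect would probably need to be substantial, which is unlikely over 20 days with freely available chow. The unchanged euploid counts also argue against a general effect on BrdU delivery. Record weights, but don't adjust for them, since any drug-induced change is part of the treatment effect.

The other risk is overreading the label. Cells counted seven to nine days after BrdU reflect proliferation plus early survival, and they are not necessarily neurons. That affects your wording but leaves the estimate intact.

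Report that JZL184 closed about 50% of the deficit in BrdU-labelled cells: the gap to euploids fell from 400 to 200 cells per dentate gyrus. Give that 200-cell genotype-by-treatment interaction with its confidence interval, and size the larger study for a somewhat smaller effect, since five mice per group will estimate it loosely.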